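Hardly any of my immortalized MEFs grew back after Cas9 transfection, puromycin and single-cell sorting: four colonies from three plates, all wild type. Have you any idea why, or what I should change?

My best bet is that few cells were transfected, and that selection followed by sorting killed nearly everything, leaving a few untransfected escapees. Four wild-type clones are too few to conclude that your gene is essential.

The quickest test is to Sanger sequence the target in the selected pool and analyze it with ICE or TIDE. Alongside, run a validated guide against a neutral locus such as Rosa26, and sort a plate of untreated cells. These are the causes I'd consider, in order:

- Delivery or selection was poor if neither guide edits. MEFs often lipofect badly, so electroporate Cas9 RNP, or use a Cas9-GFP plasmid and sort green cells at 48 hours. If you keep puromycin, use the lowest dose that kills all untransfected cells in two to three days, often 1 to 4 µg/mL. Start at 24 hours and stop after 48 to 72, because resistance is transient. Check that the immortalization vector didn't already confer resistance.
- Single-cell survival is a problem if untreated cells also clone badly. Allow three to five days of recovery after selection, then sort with a 100 µm nozzle at low pressure into 50% filtered conditioned medium with 15 to 20% serum. Wait two to three weeks before giving up on wells.
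- Your guide is weak if only the control edits. Test two or three others in an early shared exon.
- Losing the gene harms growth if frameshifts appear in the pool but fade over two weeks while control edits persist. In that case, use a degron, conditional allele or inducible knockdown.

Next time, I'd clone only once the pool shows roughly 50% editing or better, freeze some of it, and sort five plates. Keep the small, slow colonies, as they may be your knockouts. If sorting remains too harsh, plate 100 to 200 cells per 10 cm dish and pick colonies with cloning rings.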